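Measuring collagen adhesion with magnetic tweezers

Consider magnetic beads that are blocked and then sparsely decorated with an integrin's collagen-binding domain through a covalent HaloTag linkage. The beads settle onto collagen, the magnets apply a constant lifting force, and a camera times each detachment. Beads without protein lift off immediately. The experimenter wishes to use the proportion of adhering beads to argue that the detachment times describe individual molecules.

A bead can adhere once and never again, even with covalent chemistry and thorough blocking. The likely cause is protein adsorbed to the blocking layer, which the first pull strips away. Such beads exaggerate the active proportion, and their detachment times may reflect anchor failure. Protein-free beads cannot expose this, because they carry nothing to strip.

The informative control omits only the HaloTag ligand. Block these beads, incubate them with the complete fusion, and wash and test them as usual. Follow every bead through many cycles of settling and lifting, enough for a real molecule to give about six adhesions. Score a bead as active only after two or more. Beads that adhere once stay in the denominator and are reported separately, but contribute no detachment times. If control beads qualify, wash more thoroughly or demand more adhesions.

This criterion rests on qualitative observations of one actin-binding protein, so the control is needed in each new system. It is unsuitable when force permanently alters the molecule or rebinding is too slow to see.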